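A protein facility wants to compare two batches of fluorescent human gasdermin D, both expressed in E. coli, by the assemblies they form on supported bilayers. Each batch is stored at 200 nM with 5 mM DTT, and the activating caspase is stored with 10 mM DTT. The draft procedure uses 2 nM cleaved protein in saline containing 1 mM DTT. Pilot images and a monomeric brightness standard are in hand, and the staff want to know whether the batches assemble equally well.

To become a spot, a molecule must bind, survive washing and belong to an assembly with a working tag. For a fixed amount of membrane:

Spot density ∝ protein added × fraction retained × fraction of assemblies visible ÷ mean assembly size.

Brightness describes only retained assemblies. Two batches can therefore give matching histograms even when most of their protein has washed away.

Retention is where the buffer matters. With nanomolar mouse gasdermin D, 1 mM DTT, TCEP or 2-mercaptoethanol can markedly lower it. Results across labs are mixed, and the human protein needs its own comparison. The procedure follows from this.

1. Prepare neutral HEPES saline without reductant. Calculate carryover as stock reductant concentration divided by dilution factor. The gasdermin contributes 5 mM ÷ 100 = 50 µM, and the caspase adds more. No safe dose is established, so exchange both stocks. Add no oxidant.
2. Find out whether the cysteines are free, since bacterial expression does not exclude S-acylation. Block with N-ethylmaleimide, cleave thioesters with hydroxylamine, capture exposed thiols and immunoblot. Include a control without hydroxylamine and C191A, the human counterpart of mouse C192A. A positive result neither identifies the fatty acid nor proves that DTT removes it.
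3. Incubate 2 nM cleaved protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form bilayers. Dilute crowded samples only after incubation, because concentration affects size.
4. Compare dilution-corrected spots per area first. For each batch, include uncleaved protein and a sample with 1 mM DTT. If DTT lowers the count, leave it out, and titrate any that is unavoidable.
5. Fit brightness with Gaussians at integer multiples of the monomer value, correcting for dark tags. Mouse protein gives mainly dimers and trimers at this concentration.

Report density and size separately for each batch, and test liposome leakage before calling either functional.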